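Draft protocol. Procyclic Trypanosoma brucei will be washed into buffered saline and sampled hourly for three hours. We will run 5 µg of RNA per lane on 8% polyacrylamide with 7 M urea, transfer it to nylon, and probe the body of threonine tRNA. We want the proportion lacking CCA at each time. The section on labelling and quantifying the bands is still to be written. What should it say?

Comments. That section has to name two nearly equal molecules from their positions. Position reports length reliably only when the molecules have comparable shapes, and a strand that keeps some folding in denaturant may gain or lose more speed through shape than through a few residues.

Here the difference is only about 4%. Calling the lower band trimmed would swap the two forms, so that a sample which is 70% trimmed would be reported as 30%.

On this gel, CCA-less threonine tRNA from starved T. brucei runs above intact tRNA, although it is three nucleotides shorter. Folding is a possible explanation, but is unproven. Label the bands by their 3′ ends, as follows.

1. Run fed, starved and refed samples together. Expect the upper band by about two hours, and its rapid loss on refeeding.
2. Deacylate an aliquot and ligate an adapter using a splint that requires complete CCA. Only the intact band should shift.
3. Sequence matching samples, and check that tailless reads rise as the upper band appears.
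4. Once all three agree, divide the trimmed signal by the sum of trimmed and intact signals, excluding the 3′ half at about 37 nucleotides.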